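My reading keeps showing that extra effort can undo a preparation once side effects catch up. With one short, two-ended linker, a large excess makes a polymer network soften at lower temperatures. The half-attached molecules probably loop back on themselves, wasting sites that should have joined chains.

Likewise, spinning blood moderately removes platelets that inflate a plasma lipid reading, while spinning harder and longer nudges it back up, possibly through leakage from compressed red cells. The mechanisms differ, but both reward an intermediate setting.

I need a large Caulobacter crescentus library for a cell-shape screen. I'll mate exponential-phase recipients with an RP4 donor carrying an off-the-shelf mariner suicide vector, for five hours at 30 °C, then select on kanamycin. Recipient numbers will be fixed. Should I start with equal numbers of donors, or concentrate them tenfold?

Concentrating donors is my version of extra linker or a harder spin, and it might lose mutants that I expected to gain. I'll start at 1:1.

I also have an option beyond easing off. These vectors omit entry exclusion, so excess donors can kill Escherichia coli by repeated mating, and expressing trbK from the delivered DNA protects it. For Caulobacter, that remains a suspicion. I'll put trbK inside the transposon with a Caulobacter promoter and ribosome-binding site, then test both vectors at both ratios in triplicate. Counts against a donor-free control should reveal any killing, and edited cells per mating will decide what I scale up.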